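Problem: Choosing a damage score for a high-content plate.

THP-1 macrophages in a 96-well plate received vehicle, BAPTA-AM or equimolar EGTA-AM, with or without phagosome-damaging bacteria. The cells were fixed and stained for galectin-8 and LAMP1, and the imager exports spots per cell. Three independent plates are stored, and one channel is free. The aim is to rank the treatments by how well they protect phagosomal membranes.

Solution: Stain for galectin-3 in the free channel and base the ranking on it. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM wells may lose nearly all their spots while damage persists or worsens. Normalising to control wells cannot correct this. Galectin-3 recruitment survives chelation.

1. Confirm that injured vehicle wells give a clear, unsaturated galectin-3 response.
2. Segment each channel independently. Remove any pipeline step that makes galectin-8 spots the parent objects.
3. Let D be all galectin-3-positive compartments per cell, or their fraction of all compartments if organelle numbers differ.
4. Calculate ΔD = mean D(injured) − mean D(uninjured) for each treatment, and compare treatments paired by plate.
5. Export galectin-8 as a separate response, never as part of a combined score.

If only galectin-8 falls, suspect failed recruitment. If both fall, confirm protection by release of preloaded dextran on a fresh plate. Use dextran for small lesions too, since galectin-3 favours extensive damage. The mechanism behind the galectin-8 loss is unknown, and off-target chelator effects remain possible.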